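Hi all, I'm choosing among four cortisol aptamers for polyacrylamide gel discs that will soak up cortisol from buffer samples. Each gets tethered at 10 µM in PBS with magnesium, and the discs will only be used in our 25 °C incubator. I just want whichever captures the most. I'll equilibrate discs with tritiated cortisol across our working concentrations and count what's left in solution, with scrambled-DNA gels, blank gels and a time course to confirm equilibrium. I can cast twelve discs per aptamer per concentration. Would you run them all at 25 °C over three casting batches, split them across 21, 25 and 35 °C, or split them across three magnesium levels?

Scintillation counting reports the tritium left in solution, and the desired quantity is the cortisol captured by each aptamer gel in use. The two are connected if missing label has entered the disc, if uptake beyond background is due to the aptamer, if equilibrium has been reached, and if the test conditions match those of use.

Cortisol can adsorb to vessels or simply partition into the water within the gel, but blank gels account for both. Scrambled-DNA gels account for nonspecific association with tethered nucleic acid. The time course guards against mistaking slow diffusion for weak binding. Because the measurements span the working concentrations, the ranking need not be extrapolated from an affinity constant. The aptamers might differ in tethering efficiency or in the fraction that folds correctly, but those differences properly belong in the result when the goal is the disc that captures the most.

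The match to conditions of use decides the allocation. Aptamer folding and binding depend on temperature, and the ranking could well differ at 35 °C. That would matter if the discs were to meet such a temperature, but they will be used only in a 25 °C incubator. A winner at 21 or 35 °C would not change the choice, and the split would leave just four discs per aptamer per concentration at the relevant temperature. Magnesium could also reorder the candidates, but it is a set component of the buffer, and nothing stated suggests that it will vary among samples. Varying it would address buffer optimization, which is a separate question.

Casting, by contrast, will vary whenever new discs are made. Polymerization and DNA incorporation can differ between batches, so a single casting could favor one aptamer by accident. Three batches of four discs show whether a lead persists across preparations, while all twelve discs contribute to the comparison that matters.

Run them all at 25 °C in the working buffer over three casting batches, with all four aptamers represented in each, and choose the one with the greatest capture.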